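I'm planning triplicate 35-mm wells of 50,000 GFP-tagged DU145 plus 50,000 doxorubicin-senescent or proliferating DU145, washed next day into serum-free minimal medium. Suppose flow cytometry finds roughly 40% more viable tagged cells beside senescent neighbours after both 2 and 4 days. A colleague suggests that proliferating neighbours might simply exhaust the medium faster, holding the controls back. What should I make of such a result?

The cytometer registers viable events in a green gate. Provided these are absolute counts per well, the result reflects accumulated division and survival of tagged cells. A percentage would rise merely because senescent neighbours do not multiply, so counting beads or a measured volume are needed.

If senescent cells offered no benefit and depletion explained everything, the controls would have to be short of nutrients well before day 2. Assuming 2 mL of medium with at least 5.5 mM glucose, each well holds 11 µmol or more. At roughly 5 pmol per cell per day, an average of 150,000 cells uses about 1.5 µmol in two days. The difference between conditions is only a fraction of that, since serum withdrawal slows proliferation and enlarged senescent cells keep feeding. Amino acids are also unlikely to run out so early at this density. Moreover, depletion should produce little difference at first and a widening gap later, whereas this advantage is complete by day 2 and no larger at day 4.

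Senescent cells are also more autofluorescent and could stray into the green gate. However, a 40% excess means roughly 20,000 to 40,000 extra cells, so a large share of all the senescent neighbours would have to be misclassified. That is unlikely with bright GFP, and untagged senescent cells alone will show where to place the gate.

The result is best read as senescent neighbours supporting about 40% more viable DU145 cells than proliferating neighbours do, with medium exhaustion an unlikely explanation. The steady ratio suggests an early advantage that is then maintained. The counts alone do not distinguish extra division from better attachment or survival, or secreted factors from contact.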